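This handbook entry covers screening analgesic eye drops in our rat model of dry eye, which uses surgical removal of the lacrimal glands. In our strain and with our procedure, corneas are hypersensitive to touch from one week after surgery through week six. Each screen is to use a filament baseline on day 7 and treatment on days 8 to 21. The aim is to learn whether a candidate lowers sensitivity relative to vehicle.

1. Check the model's time course before fixing dates. Guinea pigs on continuous benzalkonium chloride plus scopolamine are found in practice to go nearly numb around day 10, so their pain baseline waits until day 21. Our rats stay hypersensitive for the whole screen, so no numb phase can distort it.
2. Take the baseline and randomize on day 7, because the state we want to treat is already present.
3. Treat on days 8 to 21 and compare with concurrent vehicle animals, which controls for drift. Keep to the usual dates.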